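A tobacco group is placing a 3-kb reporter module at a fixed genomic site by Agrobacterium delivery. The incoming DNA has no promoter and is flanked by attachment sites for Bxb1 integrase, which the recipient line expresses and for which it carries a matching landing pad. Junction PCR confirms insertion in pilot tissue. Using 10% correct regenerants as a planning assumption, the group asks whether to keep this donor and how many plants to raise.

These insertions arise when integrase joins attachment sites. Testing a promoter at each donor end matters for homology-directed repair, where opening the duplex may help. Bxb1 performs its own strand exchange, so keep the donor.

If each independent regenerant is correct with probability p, all n fail with probability (1−p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1−p). At p = 0.10, raise 29 plants for a 95% chance of at least one success, then verify both junctions and the complete insert.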